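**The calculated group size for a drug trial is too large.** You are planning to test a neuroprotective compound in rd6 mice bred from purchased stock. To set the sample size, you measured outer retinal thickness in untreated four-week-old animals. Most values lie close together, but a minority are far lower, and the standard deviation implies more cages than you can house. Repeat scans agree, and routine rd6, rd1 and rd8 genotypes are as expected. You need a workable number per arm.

**Possible cause.** The thin animals may also be homozygous for *Pde6b* rd10. This exon 13 allele can travel in commercial rd6 stock and escapes the rd1 assay in exon 7. Enlarging the groups would leave two diseases mixed in your trial, and an uneven split between arms could mimic or mask protection.

**Check.** Sanger sequence an exon 13 amplicon from every breeder and pilot animal, looking for c.1678C>T. Coding-strand traces show C in wild-type mice, both C and T in carriers, and T in homozygotes. Rescan at six weeks, when rd6 mice retain an outer nuclear layer but those also homozygous for rd10 have lost it and may show detachment.

**Remedy.** Rebuild from rd6 homozygotes lacking rd1, rd8 and rd10. Simply discarding thin pups leaves carrier pairs producing about a quarter more of them in each litter. Image the new litters at four and six weeks, and calculate the group size from their variance.

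**If the test is negative.** The frequency of rd10 is not established, and other causes are possible. Compare whole genomes of affected and unaffected relatives.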